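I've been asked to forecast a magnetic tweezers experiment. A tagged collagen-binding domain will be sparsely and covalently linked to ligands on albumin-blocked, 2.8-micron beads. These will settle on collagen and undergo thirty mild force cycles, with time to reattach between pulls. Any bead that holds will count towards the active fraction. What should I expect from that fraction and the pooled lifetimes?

A scarce molecule will meet plenty of supposedly indifferent surface. Such surfaces collect molecules, which then behave differently. Indocyanine green in narrow plastic tubing gives a shifted spectrum, probably because it gathers on the wall.

My wall is the albumin coat. With an actin-binding protein, beads can hold once and never again, probably as adsorbed protein is dragged off. If that happens here, I expect too high a fraction and perhaps some falsely short lifetimes.

To find out, I'll run beads that lack the ligand but receive the full tagged domain and identical handling. Only beads holding in at least two cycles will count as active or supply lifetimes. If the ligand-free batch meets that standard, I'll wash harder or raise it.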